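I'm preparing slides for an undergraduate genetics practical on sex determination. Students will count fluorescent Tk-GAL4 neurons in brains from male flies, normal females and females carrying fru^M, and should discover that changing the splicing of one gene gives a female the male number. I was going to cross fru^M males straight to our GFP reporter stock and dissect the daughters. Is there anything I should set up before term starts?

Yes, breed the fru^4-40 deficiency into your reporter stock now, recombining it with third-chromosome transgenes if needed. Then cross to fru^M and dissect the fru^M/fru^4-40 daughters, which develop the full male set. Your current cross yields fru^M/+ daughters, so students would find too few cells. Both kinds of female have one FruM-producing copy, but the opposite allele matters, for reasons still unknown. Don't substitute fru^FLP for the deficiency, as it retains partial function. Write both alleles on every slide, and count a trial batch beside males before class.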